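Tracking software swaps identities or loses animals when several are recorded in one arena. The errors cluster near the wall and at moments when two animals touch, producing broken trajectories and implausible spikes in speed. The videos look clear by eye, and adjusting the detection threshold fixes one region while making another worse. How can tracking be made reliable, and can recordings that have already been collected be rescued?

Uneven background probably causes the wall errors, while touching animals merge into one blob. No single threshold fixes both, but clear videos are usually rescuable.

1. Retrack with median background subtraction, masking wall reflections. Check that resting animals haven't entered the background image.
2. Fix the animal count and limit body size and step length. If swaps persist, try idtracker.ai or TRex, which recognize individuals by appearance.
3. Flag speed spikes and contacts for review, interpolating only gaps of a few frames. Validate against hand-scored clips, and compare exclusions between groups, since discarding wall frames biases results.
4. For new recordings, use diffuse infrared backlighting, sloped walls and fewer animals.

Where identities remain ambiguous, analyze track fragments with the arena as your replicate. If interactions don't matter, record one animal per well.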